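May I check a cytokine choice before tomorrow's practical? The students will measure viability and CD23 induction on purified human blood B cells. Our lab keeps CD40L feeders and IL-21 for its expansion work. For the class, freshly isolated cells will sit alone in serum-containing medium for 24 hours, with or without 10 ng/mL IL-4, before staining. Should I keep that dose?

Keep the 10 ng/mL IL-4 and run the practical as written. IL-4 can cost viability and yield when B cells spend a week or so expanding on CD40L feeders with IL-21, especially if the feeders express CD40L strongly. Your cells receive neither feeders nor IL-21, so that concern does not apply. On resting B cells, IL-4 ordinarily supports survival and raises CD23. Have the students stain treated and untreated wells from the same donor, record viability, and compare CD23 fluorescence within the live B-cell gate.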